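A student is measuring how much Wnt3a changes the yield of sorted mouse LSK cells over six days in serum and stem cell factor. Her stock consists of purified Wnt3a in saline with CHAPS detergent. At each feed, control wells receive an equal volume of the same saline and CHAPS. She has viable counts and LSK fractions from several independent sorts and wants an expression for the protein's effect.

Divide the Wnt3a wells' absolute LSK number by that of the vehicle wells within each sort. This follows from how the counts arise.

A well's LSK number, N, is its viable count multiplied by its LSK fraction. Let S be the number seeded, G the baseline LSK yield per seeded cell, V the vehicle's fold effect, and W the protein's added fold effect in that vehicle. Then:

N(control) = S × G × V

N(treated) = S × G × V × W

Had the protein arrived on phospholipid/apoA-I nanodisks, the treated expression would contain another factor, because those particles can expand LSK cultures by themselves. Isolating W would then require matched empty disks. Here the stock contains only protein, saline and CHAPS, and the controls receive the latter two. No unmatched carrier term exists, so:

W = N(treated) / N(control)

The existing controls are sufficient. Because G varies between sorts, calculate W separately for each, then report the geometric mean with a confidence interval computed from the log ratios. Repeat the calculation for total viable cells.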